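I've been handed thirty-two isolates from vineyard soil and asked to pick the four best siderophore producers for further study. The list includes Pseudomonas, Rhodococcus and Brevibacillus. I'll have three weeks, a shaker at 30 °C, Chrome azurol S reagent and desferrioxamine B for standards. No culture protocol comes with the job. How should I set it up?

My instinct is to make one big batch of medium, but that would put very different organisms through the same narrow test. Each has its own best conditions, and I'd partly be measuring how near my recipe came to them. Chemists run into this when a DMSO-rich solvent, picked to dissolve iridium catalysts, hastens the breakdown of a competing catalyst under light and makes it look inferior.

My version of that solvent would be the carbon source. With succinate I could lose an excellent Rhodococcus, and with glucose an excellent Pseudomonas. Those are known failures of particular strains, so I can't safely assign substrates by genus either.

Since one substrate can make a strong producer look negative, every isolate gets both, in separate cultures: 20 mM glucose and succinate, in M9-type medium without added iron. I'll add a 5 mM benzoate set if there's room. I won't automatically lower phosphate to suit the reagent, because that can cut titer almost threefold. I'll compare about 70 mM with one-tenth strength on a few isolates and keep full strength if it yields more. Those supernatants and the blank get a fivefold dilution in water, with standards in equally diluted medium. After sampling on days 3, 5 and 9, I'll choose the four by their best titers across conditions.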